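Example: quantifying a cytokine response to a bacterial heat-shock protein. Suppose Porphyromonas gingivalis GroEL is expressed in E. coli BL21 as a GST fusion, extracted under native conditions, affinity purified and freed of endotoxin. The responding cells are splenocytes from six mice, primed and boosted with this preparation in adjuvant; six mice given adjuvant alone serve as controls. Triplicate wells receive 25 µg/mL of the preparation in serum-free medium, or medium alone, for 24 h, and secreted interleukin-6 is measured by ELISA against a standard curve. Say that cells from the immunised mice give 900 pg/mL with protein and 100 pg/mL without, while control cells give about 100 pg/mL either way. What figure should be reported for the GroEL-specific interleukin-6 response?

Subtracting the unstimulated value gives 900 − 100 = 800 pg/mL for the immunised mice and about zero for the controls. The response therefore depends on immunisation, and the preparation does not measurably trigger interleukin-6 release from unprimed cells.

Before assigning this response to GroEL, we have to consider the GST tag, which was never removed. The flat control result argues against direct, innate stimulation by the tag or by residual endotoxin. However, it cannot exclude immune memory of the tag, because the control mice never received it. The usual GST tag is a 26 kDa protein from Schistosoma japonicum, foreign to mice and readily immunogenic. It makes up roughly 30% of the fusion by mass, so the immunised animals were primed and boosted with a substantial dose of it, and their cells then met about 7 to 8 µg/mL in culture.

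GST-specific lymphocytes could thus produce exactly the observed pattern, as could GroEL-specific lymphocytes or a mixture of the two. Any E. coli proteins carried through purification would likewise be present at both stages. GroEL is itself a strong antigen and may well account for much of the signal, but we cannot divide the response by mass, since immunogenicity does not scale that way.

To resolve this, splenocytes from both groups should be restimulated with tag-free GroEL and, separately, with an equimolar amount of GST prepared in the same way as the fusion. Tag-free GroEL minus medium gives the desired measurement, while the GST wells reveal recall of the tag and shared contaminants.

No GroEL-specific figure can be reported from the present data. The 800 pg/mL should be reported as the net recall response to the GST–GroEL preparation.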